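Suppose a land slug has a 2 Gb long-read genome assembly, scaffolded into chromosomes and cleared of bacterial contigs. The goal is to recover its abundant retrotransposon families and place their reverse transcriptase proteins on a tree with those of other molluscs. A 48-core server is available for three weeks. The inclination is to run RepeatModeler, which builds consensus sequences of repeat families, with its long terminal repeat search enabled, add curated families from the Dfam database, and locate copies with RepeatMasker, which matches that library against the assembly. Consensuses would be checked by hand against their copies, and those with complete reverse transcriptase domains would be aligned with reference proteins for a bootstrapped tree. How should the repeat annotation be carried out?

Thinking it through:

Slug repeats are likely to be poorly represented in Dfam, so would the library miss the families that matter? It could if Dfam were the only source, since nucleotide matching fades as sequences diverge. Here, though, RepeatModeler builds families from the slug's own assembly, and the curated entries only supplement them. Its long terminal repeat search finds those elements by structure, while its general search also recovers retrotransposons without such ends.

Does it matter that the general search samples the genome? It examines roughly 400 Mb by default, about a fifth of this assembly. A family with a thousand copies would contribute around two hundred, and one with a hundred copies around twenty, enough to build a consensus. Rare families could slip through, but the goal concerns abundant ones.

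Could the consensuses be too broken to give trustworthy proteins? Old copies carry stops and frameshifts, many insertions are truncated, and automated building can join unrelated pieces. However, mutations acquired independently tend to be outvoted in a consensus, and long reads should span most whole elements. Checking against the copies by hand exposes false joins, while requiring a complete reverse transcriptase domain keeps fragments out of the alignment. Bootstrapping will then show which placements are weakly supported.

Is there enough computing time? Three weeks on 48 cores is about 24,000 core-hours. Discovery on a genome this size generally takes several days on such a machine, and masking a few more. That leaves room for a slow stage, and the manual checking and protein tree need comparatively little server time.

I see no reason to change the proposed annotation, and I am fairly sure it will recover the abundant families. Run RepeatModeler with the long terminal repeat search, add the curated Dfam families, locate copies with RepeatMasker, and take the checked consensuses with complete domains forward to the mollusc tree.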